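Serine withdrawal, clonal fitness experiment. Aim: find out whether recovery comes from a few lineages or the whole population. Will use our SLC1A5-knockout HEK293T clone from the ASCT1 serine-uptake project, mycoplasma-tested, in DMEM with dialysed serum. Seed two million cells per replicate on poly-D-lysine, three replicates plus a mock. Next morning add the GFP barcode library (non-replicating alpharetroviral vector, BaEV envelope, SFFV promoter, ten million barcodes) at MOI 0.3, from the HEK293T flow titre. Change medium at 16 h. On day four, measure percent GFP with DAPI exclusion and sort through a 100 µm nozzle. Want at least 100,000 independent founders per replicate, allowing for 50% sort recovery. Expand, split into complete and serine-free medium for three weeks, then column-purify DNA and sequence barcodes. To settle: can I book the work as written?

The founder arithmetic is where I would start. At MOI 0.3, roughly 26% of two million cells become transduced, and 50% recovery leaves about 260,000 founders. Division before sorting helps somewhat, since each lineage gets several chances to survive. Ten million reasonably balanced barcodes would give few collisions, and occasional double integrations should not disguise a takeover by a few lineages.

But what did the flow titre actually measure? It counted successful entry and expression in ordinary HEK293T cells. BaEV enters through ASCT2, the product of SLC1A5, which this clone lacks. It can also use ASCT1, so I would not assume the cells are resistant. However, studying ASCT1 in this clone does not establish that there is enough on the surface to support equivalent entry. A drop of roughly threefold would consume your margin, and a larger drop seems plausible. Entry might also favour cells with the most ASCT1, a serine transporter, making the founders unrepresentative for this particular selection.

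Could something else make the sort look successful? GFP protein carried in with particles should have largely faded by day four, while DAPI and the mock cover dead cells and autofluorescence. The day-four measurement would therefore reveal poor transduction, but only after you had spent the library and sorter booking. If you pressed on, a small founding pool could resemble recovery by a few lineages, although the complete-medium arm would help expose that. Dialysed serum deals with the obvious hidden source of serine.

I would hold the full booking for one precaution: titrate this vector stock on the knockout clone beside parental HEK293T, under the planned conditions, and read GFP on day four. If the titres are comparable, proceed using the clone's value. If entry is much poorer, repackage with VSV-G and titre that on the clone. I am confident that the existing titre is unsafe to assume, but unsure how large the shortfall will be.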